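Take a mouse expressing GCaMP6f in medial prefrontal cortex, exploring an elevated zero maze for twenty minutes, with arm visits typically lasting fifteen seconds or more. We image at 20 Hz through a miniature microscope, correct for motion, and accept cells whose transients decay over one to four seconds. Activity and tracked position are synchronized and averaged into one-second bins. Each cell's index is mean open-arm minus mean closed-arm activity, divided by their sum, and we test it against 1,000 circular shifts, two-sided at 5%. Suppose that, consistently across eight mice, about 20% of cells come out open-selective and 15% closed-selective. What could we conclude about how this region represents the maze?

My first thought is whether one-second bins could blur arm transitions enough to change which cells pass. That would matter if visits lasted only a second or two. With visits of fifteen seconds or more, at most about one bin in fifteen straddles a boundary, and the calcium decay already smooths activity over longer than a bin. That decay slightly weakens contrasts rather than creating them. The circular shifts use the same binned traces and preserve their autocorrelation, so I would expect finer sampling to change only a few borderline cells.

I also wonder what else differs between the arms. Mice tend to move differently and dip their heads in the open, and a cell following those behaviours could pass the test. That limits what I can say about the cause of the selectivity, but the activity would still differ by arm type.

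Chance would give about 2.5% of cells in each direction, so 20% and 15% across eight mice are far above it. I would conclude that medial prefrontal cortex distinguishes open from closed arms through two oppositely tuned subsets, together about a third of the sampled cells. I would not yet claim that they encode anxiety specifically or drive avoidance.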